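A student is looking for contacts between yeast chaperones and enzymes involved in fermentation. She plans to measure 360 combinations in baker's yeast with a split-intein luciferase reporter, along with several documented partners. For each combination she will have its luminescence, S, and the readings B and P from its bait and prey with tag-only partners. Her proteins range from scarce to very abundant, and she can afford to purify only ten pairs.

She should measure dozens of presumed non-binding pairs and rank candidates by how far they sit above those pairs' log-log trend.

**Question 1. How does she carry this out?**

She builds about 80 unlikely pairings that cover the same spread of B × P as her candidates. Since chaperones have many clients, she includes unrelated partners and avoids suspected ones. She measures them together with all candidates, documented partners and tag-only controls. From the unlikely pairings alone, so that real binding is not absorbed, she fits log10 S = α + β·log10(B × P). Each candidate's score is log10 S − α − β·log10(B × P). She places the threshold at the 95th percentile of the negative scores and purifies up to ten of the best pairs above it.

**Question 2. Why not simply use S/(B × P)?**

That ratio takes β to be one, although it can be considerably smaller. Suppose it were 0.5. A hundredfold increase in B × P would raise background only tenfold, while she would divide by a hundred. Of two equally inert pairs, the poorly expressed one would look ten times better. Her purifications could go to faint non-binders while abundant true partners were overlooked. Only if her measured slope is close to one will the ratio rank comparably.

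**Question 3. How far can she trust the outcome?**

The correction has had little testing across organisms, so she checks it in yeast. Negative scores plotted against log10(B × P) should make a thin, straight, flat strip, including for negatives omitted from fitting. She flags candidates outside that strip's horizontal range. She also compares how well raw signals, ratios and fitted scores separate documented partners from the omitted negatives, using ROC area and recovery at a stringent threshold. Even then, a low score cannot rule out binding, and moving a tag may reveal it.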